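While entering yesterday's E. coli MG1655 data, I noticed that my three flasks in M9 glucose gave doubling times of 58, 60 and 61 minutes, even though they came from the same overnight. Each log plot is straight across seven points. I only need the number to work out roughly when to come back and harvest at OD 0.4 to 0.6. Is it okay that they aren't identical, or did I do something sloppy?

Yes, that's fine, and nothing suggests sloppiness. Your doubling times are all within about 3% of the mean, which is good agreement, and an hour is typical for MG1655 in M9 glucose. Small differences in aeration and OD readings easily produce that spread, even from one overnight.

Plan on 60 minutes per doubling. Reaching OD 0.5 takes about 3 hours 20 minutes from 0.05, or 2 hours 20 minutes from 0.1, plus any lag you saw yesterday. The window from 0.4 to 0.6 lasts only about 35 minutes, so come back half an hour early for a reading.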